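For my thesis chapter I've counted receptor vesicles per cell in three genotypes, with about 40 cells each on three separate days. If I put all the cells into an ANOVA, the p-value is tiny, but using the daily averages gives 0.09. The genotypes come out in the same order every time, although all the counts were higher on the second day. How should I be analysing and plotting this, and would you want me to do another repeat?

Analyse the daily means with day as a blocking factor. Your n is three, so pooling cells overstates the evidence, while an ordinary one-way ANOVA on the means treats the high second day as noise and can hide a consistent effect.

1. Calculate one mean per genotype per day. If day two raised everything by a similar proportion, log-transform those nine values.
2. Fit genotype plus day, without an interaction. In Prism, use repeated-measures one-way ANOVA with each day as a row. A negative binomial mixed model with day and day-by-genotype random effects is an alternative if cell numbers are very uneven.
3. Use Dunnett's test for comparisons with wild type, or Tukey's for all pairs, and report differences or fold changes with 95% confidence intervals.
4. Draw a SuperPlot, with faint individual cells coloured by day and large daily means joined across genotypes. Avoid normalising wild type to one before testing, which erases its variance.

Yes, I'd repeat it if the chapter leans on this result, ideally twice, because three days give a shaky estimate of variability. Fix that number now, score blind and include every run, whatever the p-value does. Extra days will help more than extra cells. If time is short, report the three with the blocked analysis and note the consistent ordering.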